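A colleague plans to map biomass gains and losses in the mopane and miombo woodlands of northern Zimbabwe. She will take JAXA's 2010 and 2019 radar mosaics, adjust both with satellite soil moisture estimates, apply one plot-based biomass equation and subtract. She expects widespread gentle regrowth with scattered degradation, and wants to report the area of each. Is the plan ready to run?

The plan needs revision. Her dates span two sensors, whose disagreement moisture does not fully account for in practice. The remaining offset, along with path striping, could pass for regrowth.

She should remove the offset measured at stable sites, then use four years per period. After masking anomalous segments in each early–late pairing, she should weight each year by its surviving pairings. Such screening works as an option but is not an established improvement, so plain averaging remains her benchmark. She should keep her moisture adjustment if it reduces stripes and false change at withheld stable sites.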